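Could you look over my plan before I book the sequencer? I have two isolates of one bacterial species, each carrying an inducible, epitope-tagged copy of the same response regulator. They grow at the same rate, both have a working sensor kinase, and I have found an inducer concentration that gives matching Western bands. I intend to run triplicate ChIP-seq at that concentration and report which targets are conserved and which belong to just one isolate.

Add a second dose for both isolates. Matching bands can conceal a roughly fivefold difference in the phosphorylated fraction, which can hide shared sites in either isolate, including the more phosphorylated one.

1. Choose a low dose giving clean peaks and another about fourfold higher. Confirm that protein rises.
2. Run cold, unboiled extracts from each condition on Phos-tag gels beside a heated control. The phosphorylated fraction is shifted/(shifted + unshifted).
3. Run replicated ChIP-seq at both doses in parallel, with untagged and uninduced controls.
4. Use uniform cutoffs, such as enrichment above four and an irreproducible discovery rate below 0.05. Call sites shared when each isolate passes at either dose, and also report doses separately.
5. Compare enrichment site by site alongside phosphorylation, separating promoter from non-promoter peaks. Peak counts do not measure activity.
6. Recheck absences at a relaxed cutoff, and consider phosphorylation before calling anything unique.

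The two-dose evidence is limited to one regulator in two strains, and other labs' results are mixed. Check how yours responds by repeating ChIP-seq in a kinase-deficient mutant of the more phosphorylated isolate.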